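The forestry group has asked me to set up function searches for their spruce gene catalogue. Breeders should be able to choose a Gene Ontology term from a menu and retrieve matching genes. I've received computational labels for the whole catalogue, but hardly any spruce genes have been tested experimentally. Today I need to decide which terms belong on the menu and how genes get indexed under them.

Some terms that curators assign to plant genes sit below, or regulate, terms declared non-plant. If I chop off those branches, legitimate searches will return nothing.

My menu should therefore grow from experimental annotations throughout green plants, together with plant-exclusive terms, up through their ancestors. I'll settle each taxon conflict by reading its evidence, then refresh the ancestors after any rejections. When a spruce prediction is off the menu, I'll index the gene under the most specific permitted ancestor along each path, showing the match as tentative and retaining its source label.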